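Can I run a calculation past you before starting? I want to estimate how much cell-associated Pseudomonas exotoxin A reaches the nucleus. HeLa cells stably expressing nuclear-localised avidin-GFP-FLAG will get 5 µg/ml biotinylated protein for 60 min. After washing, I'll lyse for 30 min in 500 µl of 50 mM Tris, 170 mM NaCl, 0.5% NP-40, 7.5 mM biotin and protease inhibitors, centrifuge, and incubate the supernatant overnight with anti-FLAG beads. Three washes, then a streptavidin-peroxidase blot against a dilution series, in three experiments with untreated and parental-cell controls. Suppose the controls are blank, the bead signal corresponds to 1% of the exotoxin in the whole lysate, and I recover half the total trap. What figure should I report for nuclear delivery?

Let's start with the arithmetic. We have 1% of the cell-associated exotoxin on beads carrying half the trap, so the whole trap would hold 1% divided by 0.5, or 2%. Now we ask what could break that scaling.

Detergent releases endosomal exotoxin alongside empty avidin, and neither blank control would reveal binding after lysis. But we have 7.5 mM free biotin arriving with the detergent. Even the loading solution contains only roughly 75 nM exotoxin, a hundred-thousandfold less, and washing leaves far less again. To fake our signal, exotoxin would need to compete successfully against that excess, when empty sites will fill with biotin almost instantly. Exchange overnight is very slow in the cold, and any vacated site would refill with free biotin. We can dismiss that route.

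Next, does the half we recover represent the half we lose? Some trap stays in the pellet and some misses the beads. Since we measure recovery against total trap, both losses are counted. The correction would fail if loaded trap were recovered very differently from empty trap, but both carry the same FLAG tag, and nothing here suggests a large difference.

Finally, our bead sample contains avidin-bound exotoxin, whereas the dilution series is largely free exotoxin. Avidin that survived sample preparation could mask biotin and make us read low. Thorough boiling in reducing SDS buffer dissociates the complex, and the gel separates the partners and removes free biotin, so we should be detecting the same species in both.

We should therefore report about 2% of cell-associated exotoxin delivered to the nuclear trap at 60 minutes, stating that this is 1% measured, corrected for 50% trap recovery. The denominator is the exotoxin in the washed cells, including any still on their surface.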